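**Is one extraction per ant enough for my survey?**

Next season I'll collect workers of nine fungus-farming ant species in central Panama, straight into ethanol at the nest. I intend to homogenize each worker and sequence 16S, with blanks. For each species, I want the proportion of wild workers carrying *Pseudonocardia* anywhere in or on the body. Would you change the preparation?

**Best answer**

Keep your whole-ant extractions. They sample exactly what you are asking about, which is carriage anywhere in or on a worker.

Homogenates cause trouble when someone reads a positive as evidence of a cuticular symbiont. In the canal zone, nearly identical *Pseudonocardia* live in the guts of some attines and on the chest plates of others, so a question about location requires sequencing those parts separately. For your survey, a gut positive and a plate positive both count as yes. Dissection would multiply your samples only for you to combine the answers again.

Laboratory colonies can also mislead by carrying surface bacteria that wild workers lack, but your ants go into ethanol at the nest.

Homogenize thoroughly, apply one detection rule across species, and check positives against your blanks. Then divide positive workers by workers tested for each species, keeping track of nests because nestmates are not independent. Run one extraction per ant as planned, and report the result as whole-body detection frequency.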